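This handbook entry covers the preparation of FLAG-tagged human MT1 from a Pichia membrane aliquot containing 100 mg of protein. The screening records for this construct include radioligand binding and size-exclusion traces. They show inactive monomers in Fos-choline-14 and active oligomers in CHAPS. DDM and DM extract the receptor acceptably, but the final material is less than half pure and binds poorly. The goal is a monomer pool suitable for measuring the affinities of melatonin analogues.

1. Prepare 50 mM HEPES, pH 7.4, with 500 mM NaCl and 1 µM D600 as the common buffer. Add cholesteryl hemisuccinate (CHS) at a tenth of the detergent weight. Ligand and sterol help stabilize the receptor.

2. Bring the aliquot to 50 mL with **0.25% Fos-choline-14 and 0.1% CHAPS** (w/v), plus 1 mM PMSF. The first detergent disperses the receptor, while the second protects binding. Do not raise CHAPS to its critical micelle concentration, about 0.5%, because micelles are already present.

3. Leave for five minutes at room temperature, then pellet insoluble material at 100,000 × g for 45 minutes.

4. Perform anti-FLAG capture and size exclusion in **0.1% Fos-choline-14 and 0.1% CHAPS**. Never let CHAPS outweigh its partner on the columns. Shifting toward the milder detergent seems protective, but a four- to fivefold excess produces oligomers or aggregates. Pool the monomers, expecting 150–200 µg.

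5. Measure particle size in negative stain, because neither binding nor an even field of particles excludes oligomers.

6. For saturation assays, dilute into 0.1% CHAPS with 0.01% CHS. Precipitate with gamma globulin and PEG so that the filter retains the receptor. Calculate the apparent active fraction as Bmax (pmol/mg) times mass (kDa) over one million. About a tenth is normal, so total protein overstates the available sites.

7. Troubleshoot by changing CHAPS at constant Fos-choline-14, adopting the smallest amount that maintains monomer binding. The recipe rests on few mixtures and may not be optimal.

8. Judge affinities against mammalian membrane values, since binding in yeast membranes is often much weaker and largely recovers on purification.

9. Confirm G protein activation after nanodisc reconstitution, because binding alone does not establish that the receptor can signal.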